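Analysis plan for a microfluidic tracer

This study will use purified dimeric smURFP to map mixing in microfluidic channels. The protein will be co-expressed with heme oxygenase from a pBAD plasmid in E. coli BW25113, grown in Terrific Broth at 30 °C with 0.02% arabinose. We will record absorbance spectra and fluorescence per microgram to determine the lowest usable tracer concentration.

Biliverdin loading will be assessed first, because strong induction can leave most smURFP without chromophore despite heme oxygenase, which yield alone would conceal. In TOP10 grown in LB at 37 °C, tenfold less arabinose can lift loading from about a fifth to about nine tenths. That estimate is preliminary and may not transfer to our strain and conditions. We will therefore purify small cultures induced at 0.02% and 0.002%, comparing yield and A642/A280 as relative loading. Production will use 0.002% if the ratio is higher and the yield remains sufficient.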